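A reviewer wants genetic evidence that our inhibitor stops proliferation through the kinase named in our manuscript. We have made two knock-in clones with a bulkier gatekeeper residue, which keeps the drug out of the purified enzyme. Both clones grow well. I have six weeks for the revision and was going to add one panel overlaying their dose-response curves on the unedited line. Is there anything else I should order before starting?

Order a kinase substrate and three more compounds. Your clones could be thriving on a half-active enzyme with help from a second kinase. If your drug blocks that helper, the overlay may show no shift, or a backward one, even with the correct target.

First measure substrate phosphorylation per amount of enzyme without drug. If the mutant is weak, look for a more active resistant substitution. Test your drug on paralogs and coexpressed pathway kinases to identify likely helpers.

Then titrate your drug on all lines beside a selective helper inhibitor, a helper-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug. Report mutant EC50 divided by wild-type EC50, with intervals from independent log ratios tight enough to resolve 1.5-fold changes.

Ratios clearly above one for only the target inhibitors support your claim. Hypersensitivity to just your drug and the helper inhibitor suggests a confounded comparison and leaves the target unproven. Call a weak allele's unshifted curve inconclusive.

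Support for this helper effect is limited and indirect, so test whether restoring full activity removes any hypersensitivity before claiming it.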